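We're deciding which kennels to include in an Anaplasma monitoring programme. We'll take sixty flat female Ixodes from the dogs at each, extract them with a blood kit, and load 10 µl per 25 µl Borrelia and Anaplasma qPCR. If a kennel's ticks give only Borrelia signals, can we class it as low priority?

You'd be trusting silence from a reaction crowded with extract, and a sample's other contents can prevent detection. Nanopore users face something similar, as extra DNA extract can worsen a library, reportedly through its elution buffer. Your eluates might conceal Anaplasma and get an exposed kennel dropped.

Ticks from hosts can do this even when flat and kit-purified. One target may disappear completely while the other amplifies on time. It isn't seen in every lab, so check yours. Add both targets to 40–50 negative extracts, run 2, 5 and 10 µl, and count each target's failures. Rank the kennels only after retesting negatives in duplicate at a volume with none, probably 2 µl.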